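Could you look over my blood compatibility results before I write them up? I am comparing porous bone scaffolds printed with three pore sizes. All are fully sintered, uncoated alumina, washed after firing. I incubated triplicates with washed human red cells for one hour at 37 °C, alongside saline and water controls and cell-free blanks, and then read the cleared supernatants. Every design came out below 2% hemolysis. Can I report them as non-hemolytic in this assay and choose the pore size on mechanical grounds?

Confirm that your controls behaved, since every percentage rests on them. The saline supernatant should be almost colorless, and the water control should be fully lysed. Then check that you used blank-corrected absorbances in the formula: hemolysis (%) = 100 × (sample − saline)/(water − saline). If so, your reading stands.

One hour can be too short when a scaffold dissolves or exchanges ions, as calcium magnesium silicates do. Those materials keep changing the liquid around the cells, so designs that look alike early can cause very different amounts of lysis a day later. They need readings at both 1 and 24 hours, each with its own controls.

Your scaffolds are sintered alumina, which is essentially inert in saline, and they carry no coating that could degrade. That continuing chemistry is absent, so you have no reason to add an overnight series on its account.

Report all three designs as non-hemolytic under the conditions tested, giving the incubation time, loading and spread of the replicates. Then go ahead and select the pore size on mechanical performance.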